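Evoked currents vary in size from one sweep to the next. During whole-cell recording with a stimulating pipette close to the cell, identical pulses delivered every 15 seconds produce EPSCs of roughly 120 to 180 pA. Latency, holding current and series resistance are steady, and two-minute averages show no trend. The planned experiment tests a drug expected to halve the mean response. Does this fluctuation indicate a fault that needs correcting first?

No, this sounds like normal synaptic variability, and you can go ahead. Transmitter release is probabilistic, so identical pulses release different numbers of vesicles on each trial. A range of 120 to 180 pA suggests a coefficient of variation of around 10%, which is modest for a central synapse. Steady latency, holding current, series resistance and averages are just what you want in a baseline.

Your expected effect will be easy to see. With a standard deviation of roughly 15 pA, each two-minute average of eight sweeps has a standard error of about 5 pA, whereas the drug should take the mean from about 150 to 75 pA.

I would record a ten-minute baseline, apply the drug until the response plateaus, and compare the last five minutes of each period. Keep the stimulus fixed, and decide beforehand to exclude cells whose series resistance changes by more than about 20%. Interleave vehicle recordings of the same duration to check for slow rundown, and include a washout if the drug is reversible. Treat each cell as one observation, and sample several animals.

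Keep the individual sweeps, because the fluctuation itself is useful. If you also deliver paired pulses 50 ms apart, a rise in both the coefficient of variation and the paired-pulse ratio would suggest that the drug acts presynaptically.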